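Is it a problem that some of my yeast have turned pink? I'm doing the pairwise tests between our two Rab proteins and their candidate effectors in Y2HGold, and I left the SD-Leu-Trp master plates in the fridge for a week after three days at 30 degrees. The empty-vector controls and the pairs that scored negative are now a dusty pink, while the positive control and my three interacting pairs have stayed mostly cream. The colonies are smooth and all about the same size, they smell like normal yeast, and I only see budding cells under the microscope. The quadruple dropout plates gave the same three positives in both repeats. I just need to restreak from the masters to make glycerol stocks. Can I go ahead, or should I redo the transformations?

Go ahead, there's no need to redo the transformations. Y2HGold is an ade2 mutant with ADE2 as an interaction reporter. When adenine in the plate runs low, cells without an interaction accumulate a red pigment, which often deepens in the fridge. Interacting pairs switch on ADE2 and stay cream, so the colours agree with your quadruple dropout results.

To make the stocks:

1. Restreak each strain on fresh SD-Leu-Trp and grow for about three days at 30 degrees. Avoid YPDA, since you need selection for both plasmids.
2. Grow a single colony in 3 to 5 ml of SD-Leu-Trp with shaking, overnight or until dense. Extra adenine, to about 100 mg per litre, reduces the pigment and helps the negatives grow.
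3. Mix the culture with an equal volume of sterile 50% glycerol and freeze at minus 80. Two independent colonies per pair give you a backup.

Pick typical colonies, including pink ones for the negatives. An odd white colony in a pink streak may be a petite or another mutant, so it is the one to avoid.

Photograph the masters before you discard them, as the colour is a useful supporting record. When you first revive the stocks, patch them on quadruple dropout without added adenine to confirm that each behaves as before.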